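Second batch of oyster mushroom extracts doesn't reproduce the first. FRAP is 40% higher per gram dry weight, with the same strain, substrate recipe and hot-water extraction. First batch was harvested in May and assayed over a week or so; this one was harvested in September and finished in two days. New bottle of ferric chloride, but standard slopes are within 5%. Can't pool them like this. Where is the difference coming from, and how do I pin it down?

My first suspect is that the May extracts lost activity during that week. Plot their results against extract age, then assay a fresh extract on days 0, 2 and 7 under May's storage conditions. A fall of about 30% would explain the gap. If so, assay on extraction day or freeze single-use aliquots at −80 °C.

Next is a real harvest difference, since flush, maturity and growing temperature can easily shift FRAP this much. If you have well-preserved dried material, extract both batches side by side in triplicate. Recheck moisture and drying records too, since both affect activity per gram.

If the gap disappears, use the rerun values. If it persists, or no May material remains, analyse the data together with batch as a blocking factor.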